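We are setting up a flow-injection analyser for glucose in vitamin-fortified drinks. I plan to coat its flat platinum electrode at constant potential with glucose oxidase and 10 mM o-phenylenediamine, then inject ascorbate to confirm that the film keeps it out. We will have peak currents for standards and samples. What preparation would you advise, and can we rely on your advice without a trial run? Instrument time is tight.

The usual ascorbate check can pass a feeble sensor. On platinum-iridium wire, 10 mM monomer gives about 50-fold less glucose sensitivity than 300 mM, with blocking barely changed.

You can rely now on judging by glucose slope and the ascorbate-to-glucose current ratio. The concentration needs a trial, because labs differ, flat electrodes aren't established, and the trend can be opposite with flow injection. Make several coatings at each concentration, otherwise identical, calibrate them, and inject each compound at 1 mM. Choose 300 mM if slopes are clearly higher and ratios lower. Otherwise keep 10 mM.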